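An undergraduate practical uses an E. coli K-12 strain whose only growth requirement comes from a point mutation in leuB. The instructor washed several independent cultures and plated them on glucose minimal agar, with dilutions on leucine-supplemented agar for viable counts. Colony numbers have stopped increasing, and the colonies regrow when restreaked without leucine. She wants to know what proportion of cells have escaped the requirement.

An escapee is counted only if it survives to form a colony, so expected colonies equal N × f × s, for N viable cells, escape frequency f and relative recovery s. When the missing nutrient is a wall precursor, fragile escapees may burst, lowering s and calling for osmoprotective agar.

This strain lacks only leucine, which it needs for protein, and its wall synthesis is intact. The usual assumption that s is near one is reasonable. The instructor should calculate f = confirmed colonies/N from her existing plates and report the spread among cultures.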